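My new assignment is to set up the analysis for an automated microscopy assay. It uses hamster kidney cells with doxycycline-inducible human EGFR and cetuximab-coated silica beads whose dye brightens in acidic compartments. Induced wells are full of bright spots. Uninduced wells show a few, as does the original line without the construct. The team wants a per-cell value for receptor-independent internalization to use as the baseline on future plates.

Withholding doxycycline does nothing to the hamster's own EGFR. Cetuximab might bind that protein despite ignoring the mouse version, so neither the uninduced cells nor the original line is a guaranteed negative. Promoter leak could add further signal in the uninduced wells.

I'll get the baseline by competition. Induced, uninduced, and original cells will each have vehicle wells, bead wells, and bead wells containing free cetuximab from an hour before dosing onward. I'll increase the antibody until the signal stops falling.

From integrated fluorescence per cell, I'll remove the matching vehicle value. The blocked result is then that condition's baseline, and unblocked minus blocked is its receptor-dependent internalization. A consistent decrease in the original line would implicate hamster EGFR, since there is no construct to leak. Even at a hundredth of the induced signal, that route could account for most of the proposed baseline.

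This cross-reaction isn't firmly established, and silica may enter readily by itself. I'll check with an isotype competitor, irrelevant-antibody beads, and receptor staining, then use knockdown before stating the cause as fact.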